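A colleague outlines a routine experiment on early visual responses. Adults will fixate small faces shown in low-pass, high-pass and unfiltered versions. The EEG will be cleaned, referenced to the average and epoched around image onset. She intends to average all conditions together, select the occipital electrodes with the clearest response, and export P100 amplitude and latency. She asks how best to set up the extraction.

Average-referenced ERPs are signed voltages relative to the mean of all electrodes, so opposite deflections cancel when combined. Small, central high-pass faces can peak negatively at O1, O2 and Oz in the P100 window, and your combined waveform could conceal that.

Measure all three conditions at PO7 and PO8, first confirming a positive peak in each separately. Labs' results differ, including on whether the high-pass P100 is earlier or later and smaller or larger, so consult your own traces. Set one window that contains every peak, going beyond 140 ms if necessary.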